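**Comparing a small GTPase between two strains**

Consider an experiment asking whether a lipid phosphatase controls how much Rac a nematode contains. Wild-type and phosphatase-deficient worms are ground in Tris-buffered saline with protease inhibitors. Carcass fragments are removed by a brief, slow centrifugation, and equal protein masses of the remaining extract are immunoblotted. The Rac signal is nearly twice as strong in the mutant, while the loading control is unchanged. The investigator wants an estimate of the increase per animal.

The buffer lacks detergent, so the discarded material may include membranes carrying Rac. The slow spin is therefore a fractionation, and a mutant that pellets less Rac will appear to contain more.

Estimate abundance from equal numbers of stage-matched worms boiled in SDS and loaded uncleared. Then fractionate matched animals, bring each pellet to its supernatant's volume, and blot equal volumes, because equal masses distort the proportions. The pelleted share is pellet signal divided by pellet plus supernatant signal. A smaller share with an unchanged total indicates redistribution.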